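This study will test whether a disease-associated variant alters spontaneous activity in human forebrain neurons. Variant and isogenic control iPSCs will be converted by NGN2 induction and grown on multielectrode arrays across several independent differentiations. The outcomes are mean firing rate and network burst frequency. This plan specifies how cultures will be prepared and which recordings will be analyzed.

Array data arise from any neurons firing near an electrode, regardless of their regional identity. Replating directly into Neurobasal Plus/B27 Plus therefore gives plausible recordings while shifting young neurons, including patterned ones, toward posterior fates. Statistical adjustment cannot repair this, so eligibility depends on culture history.

**Preparation.** Six days of patterning with 500 nM LDN193189 and 1 µM each of PD0325901 and IWP2 must end before the two-day induction with 2 µg/mL doxycycline. Above all, replated cells must spend seven days in standard Neurobasal with B27 free of vitamin A. Only then will they receive Plus to promote firing.

**Identity.** Two weeks after replating, control cultures should be approximately 80% positive for FOXG1 and for TBR1, with low HOXA1 and PRPH. Because the supporting evidence is limited, each line's markers will also be examined under immediate, postponed and absent Plus exposure. Passing supports telencephalic identity more securely than cortical identity.

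**Comparison.** Eligible batches will be recorded through at least week seven. Genotypes will be compared at matched ages, with differentiation as the unit of replication.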